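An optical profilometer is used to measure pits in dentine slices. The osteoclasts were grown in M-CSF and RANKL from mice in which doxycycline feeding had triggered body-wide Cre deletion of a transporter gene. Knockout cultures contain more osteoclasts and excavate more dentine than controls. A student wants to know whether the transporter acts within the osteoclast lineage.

1. Do the pits support an intrinsic role?

They do not. Life in a mutant mouse may have primed or enriched the precursors, which could explain all the extra excavation.

2. What comparison would test it?

Split macrophages from never-induced mice between doxycycline and vehicle, confirm deletion, then add RANKL. Calculate treated minus vehicle, and subtract the same difference in Cre-negative cells.

3. What if efficient deletion clearly leaves resorption unchanged?

Action in other cells becomes the better explanation, although roles in earlier progenitors or requiring missing signals remain possible.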